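A PCR product from Arctic seawater can look just the right size for the diatom genus Pseudo-nitzschia, yet belong to another genus that the supposedly specific primers also match. Counting every product inflates species richness, so each needs identifying against sequenced references. I take from this that a label's specificity extends only to the alternatives somebody has examined.

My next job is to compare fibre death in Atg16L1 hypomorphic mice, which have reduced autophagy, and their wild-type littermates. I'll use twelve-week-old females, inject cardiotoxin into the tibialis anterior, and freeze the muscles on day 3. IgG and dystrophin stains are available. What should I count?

Counting everything IgG-positive would mean trusting a single label in new territory, where it may admit strangers. IgG is my primer pair, mutant muscle my Arctic water, and a permeable but living fibre my other genus. I would exaggerate death in the mutants alone. Unlike a diatom's identity, though, a fibre's fate needs a later sample.

In these mutants, fibres over most of the section can take up IgG and internalise dystrophin yet apparently survive, for unknown reasons. I'll therefore score whole sections blind, alongside H&E. Positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate go down as leaky, and small or irregular, infiltrated ones as necrotic. I'll also add mice for day 6, when a surviving region should hold full-sized, IgG-negative fibres with peripheral nuclei.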